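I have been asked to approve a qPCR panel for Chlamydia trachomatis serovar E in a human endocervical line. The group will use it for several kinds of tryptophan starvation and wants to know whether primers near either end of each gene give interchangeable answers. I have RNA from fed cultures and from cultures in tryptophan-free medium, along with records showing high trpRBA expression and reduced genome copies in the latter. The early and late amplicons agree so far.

Approving the panel means asserting that starvation does not selectively reduce downstream RNA. Could these samples have revealed such polarity? Perhaps not. In L2, medium withdrawal can derepress trpRBA and stall growth without the ytgCR polarity caused by indolmycin or interferon-gamma. Residual host tryptophan may keep enough tRNA charged, although that is an inference. With evidence from just one gene in another serovar, I need a harsher challenge and proof that polarity occurs in our system.

First, I will set up replete medium, tryptophan-free medium plus vehicle, and tryptophan-free medium plus 120 µM indolmycin. Omitting tryptophan keeps it from competing with this charging inhibitor. The HeLa window of 8 to 28 hours after infection is my starting point. For confirmation, I will titrate interferon-gamma dose and timing around the HEp-2 dose of 0.5 ng/mL.

Next, I will verify that each pair of amplicons brackets the tryptophan codons and amplifies at 95–105% efficiency, then compare 2^(Ct5′ − Ct3′) among treatments.

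My deciding control is ytgD:ytgA. In L2 it is already about one-fifth or less in fed cultures, so I need a drop from our own baseline. Without that drop, I approve nothing. Indolmycin stays in regardless, as an operon can become polar while a gene within it does not.

For specificity, I will use matching amplicon spacing in groEL_1, which lacks tryptophan codons, and ompA, where they are scattered. Since ompA may eventually respond too, I will choose the briefest exposure that moves the positive control.

If we pursue Rho, I will add 25 µg/mL bicyclomycin for the closing four hours and look for restored ytgD:ytgA. An unrescued target could still reflect termination. Ratios cannot distinguish that from decay, and blaming particular codons would take mutations.

For now, my note will say that the amplicons agree under medium-only limitation.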